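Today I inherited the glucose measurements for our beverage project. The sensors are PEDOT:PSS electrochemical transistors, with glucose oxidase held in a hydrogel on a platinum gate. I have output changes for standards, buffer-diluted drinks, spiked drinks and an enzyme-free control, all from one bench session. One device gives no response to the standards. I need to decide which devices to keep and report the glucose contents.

A neutral analyte, a gel and a silent transistor make me pause. Could I be throwing away a usable sensor? That happens with aptamers, where the signal comes from charged DNA changing shape on binding. Temperature shifts the starting shape, so the response can disappear or turn around while the target still binds. With such a receptor I would try a range of temperatures before rejecting it.

These gates carry glucose oxidase, though. The enzyme makes hydrogen peroxide, which is oxidized at the platinum. The signal comes from that reaction, and there is no DNA layer whose folding sets its direction. Temperature affects enzyme rate, but the standards and drinks were read together. I have no reason to hunt for a silent window.

I'll treat the unresponsive device as faulty and set it aside. For each remaining device, I'll fit its standard curve, interpolate the drinks within the calibrated range and multiply by the dilution factor. Then I'll check spike recovery and the enzyme-free control for interference, and send off the results.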